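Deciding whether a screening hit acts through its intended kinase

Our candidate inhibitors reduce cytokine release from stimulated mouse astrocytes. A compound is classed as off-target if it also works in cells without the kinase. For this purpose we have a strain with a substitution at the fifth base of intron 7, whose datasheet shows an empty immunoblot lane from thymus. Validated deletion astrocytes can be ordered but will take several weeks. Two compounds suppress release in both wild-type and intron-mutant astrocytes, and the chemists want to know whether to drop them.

1. Blot the mutant astrocytes beside wild-type and validated deletion astrocytes before dropping either compound. The off-target verdict assumes that the target is missing, and a thymus lane cannot establish that for astrocytes. A +5 change spares all coding exons and may permit normal splicing or an in-frame skip. Expect a band until you have shown otherwise. The Atchoum allele of GCN2 is the example to remember: despite its reported absence from macrophages, the protein is present in fibroblasts with or without UV.

2. Put resting and stimulated samples of all three genotypes on the same membrane, after direct lysis in denaturing buffer. Any remaining kinase is likely to appear in both conditions.

3. Check which possible products contain the antibody's epitope, because a skip could hide a product from detection. Each lost codon removes about 0.11 kDa, so a slightly shortened kinase may also look normal in size.

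4. Probe total and phosphorylated kinase on parallel membranes. Protein can be present without a phosphorylation signal, and an antibody left bound after peroxide quenching can weaken the next probe.

5. Read the deletion lanes first. If they lack a band found in the other two genotypes, the mutant retains kinase. If all three share it, suspect cross-reactivity and try another antibody.

6. Calculate the remaining fraction as (mutant band ÷ its loading signal) ÷ (wild-type band ÷ its loading signal). This measures abundance and leaves activity unknown, but even a modest amount could give an inhibitor something to act on.

7. If kinase remains, repeat the cytokine assay in deletion cells, provided they still release enough to measure. Continued suppression there supports an off-target action, while loss of the effect supports the intended one. If the mutant astrocytes prove as blank as the deletion, the original off-target reading can stand.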